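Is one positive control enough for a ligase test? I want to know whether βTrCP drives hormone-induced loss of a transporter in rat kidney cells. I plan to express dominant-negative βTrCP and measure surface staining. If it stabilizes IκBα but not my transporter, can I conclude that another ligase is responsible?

No. With Vpu, that construct can rescue a control yet miss a βTrCP-dependent target, and your transporter could conceivably behave similarly.

Try MLN4924 (1 μM, 24 hours) and, separately, dominant-negative Cullin1 (100 ng per 35 mm dish), with and without hormone. Include IκBα, vehicle and empty-vector controls. If either rescues, knock out both βTrCP paralogs, sequence the alleles and restore each separately, as they are not always equivalent. βTrCP is required if transporter loss largely stops and returns with add-back. Keep it on your shortlist and run those two treatments next.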